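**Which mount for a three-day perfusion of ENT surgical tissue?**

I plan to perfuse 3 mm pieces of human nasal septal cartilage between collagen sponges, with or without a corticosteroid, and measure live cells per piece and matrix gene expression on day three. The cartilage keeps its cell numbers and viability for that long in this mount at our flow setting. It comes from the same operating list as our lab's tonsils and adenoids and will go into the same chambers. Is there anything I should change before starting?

No, your sponges are fine for this.

The specimens that need different treatment are those tonsils and adenoids. Over three days of flow between sponges, their immune cells escape into the medium and their viability drops. Setting them in 0.5% agarose reduces both problems.

The deciding detail in your post is that the cartilage already keeps its cells alive and in place under the conditions you intend to use. It is a cohesive tissue, with chondrocytes enclosed in dense matrix, and there is little washout or injury for a gel to prevent. Sharing a surgeon and a chamber with lymphoid specimens does not change that. Embedding would add a step and replace a mount that you know works, with no loss to correct.

Cut pieces of equal size, divide each donor's pieces between steroid and vehicle, and keep the medium and flow the same in both groups. Load them between collagen sponges as you normally would, and harvest on day three.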